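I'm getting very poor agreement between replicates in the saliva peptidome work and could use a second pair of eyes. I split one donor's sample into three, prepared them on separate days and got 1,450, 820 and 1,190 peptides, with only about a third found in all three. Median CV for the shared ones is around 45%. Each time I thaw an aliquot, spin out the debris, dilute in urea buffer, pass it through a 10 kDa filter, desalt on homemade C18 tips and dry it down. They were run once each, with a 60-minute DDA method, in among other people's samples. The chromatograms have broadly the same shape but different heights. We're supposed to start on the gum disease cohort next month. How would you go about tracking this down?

My best bet is variable recovery at the filter or C18 tips, but your design mixes that up with instrument drift. Single DDA runs also sample peptides inconsistently, so the overlap worries me less than the 45% CV.

Start with the existing data. Normalise to median intensity, turn on match between runs and check the facility's QC for those days. If the CV drops to about 20%, the problem is mostly overall recovery or sensitivity. Then pool the leftovers and inject three times consecutively, expecting CVs of 10 to 15%. Poor agreement points to injection, spray or carryover. If they agree, rerun the three preparations back to back. Differences that vanish were instrument drift, and those that persist come from preparation.

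In that case, prepare six aliquots together, adding a few standard peptides before filtration in three and after it in the others. Scatter in only the first set implicates the filter, while scatter in both implicates the tips or redissolving. Mucin clogs filters unpredictably, so dilute more, prerinse the membrane, spin to a fixed residual volume and wash through once. For the tips, acidify below pH 3, keep the bed wet and stay well under capacity, or try commercial ones. Redissolve in 3% acetonitrile with 0.1% formic acid in low-binding vials, sonicating for five minutes.

If the standards agree but native peptides don't, suspect proteolysis, especially if you see shifting ladders of truncated peptides. Saliva keeps digesting itself after thawing, so thaw on ice with inhibitors and fix the time before adding urea. For the cohort, chill, inhibit and clarify at collection, then aliquot, since gum disease raises protease activity.

Before starting, aim for a median CV below about 25% across three preparation days. If the filter is losing peptides, try adding 0.1% TFA or 0.05% RapiGest (final concentrations) before spinning, as urea alone may leave them bound to proteins or the membrane. This can improve yield from wound fluid but may not help saliva, so compare unique peptide counts and CVs on split aliquots. If the filter remains erratic, try precipitating with two volumes of acidified acetonitrile instead. Run the cohort in one randomised block with a pooled QC every eight injections, and consider DIA if missing values persist.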